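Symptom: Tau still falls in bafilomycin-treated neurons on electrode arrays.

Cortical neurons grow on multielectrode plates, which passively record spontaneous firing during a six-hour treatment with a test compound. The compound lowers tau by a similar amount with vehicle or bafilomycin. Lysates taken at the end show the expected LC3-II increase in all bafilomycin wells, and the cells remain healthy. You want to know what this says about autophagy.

These electrodes only record, so they deliver no stimulating current. Applied electrical stimulation can largely erase the markers of a bafilomycin block, making an unstimulated pilot unreliable, but that concern does not arise during passive recording. Your LC3-II controls already represent the conditions under which tau fell.

Read the experiment in the standard way. Compare the compound's effect with and without bafilomycin across independent cultures. An undiminished decrease argues against autophagy as the main route over these six hours. There is no need to add stimulation controls.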